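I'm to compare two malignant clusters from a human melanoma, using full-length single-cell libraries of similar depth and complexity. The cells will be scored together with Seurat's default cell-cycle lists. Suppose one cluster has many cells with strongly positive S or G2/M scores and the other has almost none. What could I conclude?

Dropout is the obvious worry, but comparable depth and complexity make it a poor explanation.

I would be trusting preset signatures, and away from their source these can miss cells and leave them in a default category. Most S-phase mouse embryonic stem cells in 2i/LIF, scored alone, get called G1, probably for that reason, and need markers fitted to their own genome replication.

That explanation depends on a change of species or cell type. These lists come from human tumors, melanoma included, and I'm asking the broad question they were made for. I'll run the defaults and, given that result, report that the first cluster has a larger share of cells expressing cell-cycle programs.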